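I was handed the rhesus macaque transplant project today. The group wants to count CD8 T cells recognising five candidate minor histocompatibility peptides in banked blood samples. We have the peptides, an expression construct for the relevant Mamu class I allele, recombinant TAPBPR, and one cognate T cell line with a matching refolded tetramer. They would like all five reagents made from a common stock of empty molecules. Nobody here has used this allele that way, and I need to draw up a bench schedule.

I must allow overnight loading and then see the TAPBPR band disappear on a gel. An hour is tempting because human HLA-A*02:01 can release the chaperone that quickly at room temperature. Mouse H-2Dd, however, still holds it after an hour with a high-affinity peptide, and needs about two and a half times more tetramer for half-maximal staining as a result. Washing harder would not rescue me, since attached chaperone stays above the filter with the tetramer. That estimate comes from just one peptide, and I don't know which allele mine will resemble.

Before making the stock, I'll confirm that the empty Mamu molecule binds TAPBPR at all. If it does, I'll assemble tetramers and set up five tubes, each with ten moles of peptide per mole of MHC monomer, plus a tube without peptide. They will sit at 4 °C overnight. I can't assume that heat or more peptide would do the same job.

Next morning, I'll add a tenfold molar excess of biotin for one hour at room temperature. Each preparation then gets a separate 100 kDa spin filter and about 1,000 volumes of PBS.

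On SDS-PAGE, I expect heavy chain, β2-microglobulin, streptavidin and the fluorescent protein throughout. Only the no-peptide lane should show TAPBPR at roughly 45–50 kDa. If another lane does, I'll prolong loading and check that peptide's binding before washing again. Only cleared reagents can be combined or used, and I'll give them three weeks at 4 °C.

Before thawing the blood, I'll titrate on our cell line alongside the refolded tetramer and an irrelevant-peptide control. Bright staining at saturation would not prove complete loading. Later batches can have a shorter incubation only if my own time course shows complete loss of the chaperone band.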